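Read quickly, a gasdermin D blot would have me overestimate activation of this cell-death protein. Macrophage-like cells infected with mycobacteria can make two fragments near 30 kDa, and only one lines up with the pore-forming form. A second antibody sees both. What helps is a better-resolved gel with an activated reference.

My reading on drug precipitates runs similarly. A new crystal form can share a Raman band with amorphous drug and even keep a droplet's roundness, so two observations agree and both mislead. Agreement is worthless when neither measurement can tell the candidates apart.

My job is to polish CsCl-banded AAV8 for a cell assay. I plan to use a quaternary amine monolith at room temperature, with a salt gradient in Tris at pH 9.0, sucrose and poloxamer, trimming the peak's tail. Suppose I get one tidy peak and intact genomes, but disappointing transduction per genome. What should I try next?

Density and genome integrity would be my two agreeing antibodies. Capsids with VP1's N-terminus turned outward pass both tests, and in my buffer they largely overlap the normal ones, like the unresolved doublet. I would be calling a mixture pure, and harder trimming would waste good vector. These particles seem to transduce less well, though support for that is slim.

The fact I couldn't have guessed is that magnesium sets the selectivity. I'll put 10 mM MgCl₂ in both running buffers, because nobody has assured me that 2 mM resolves AAV8. After diluting the feed without magnesium, I'll run to about 250 mM NaCl, collect the late peak separately and neutralize straight away. Deamidation differs little, so I'll identify that fraction with an antibody to VP1's unique region on intact particles. Then I'll compare the main pool with the feed at several matched genome doses, hoping for no more than about a 20% gain.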